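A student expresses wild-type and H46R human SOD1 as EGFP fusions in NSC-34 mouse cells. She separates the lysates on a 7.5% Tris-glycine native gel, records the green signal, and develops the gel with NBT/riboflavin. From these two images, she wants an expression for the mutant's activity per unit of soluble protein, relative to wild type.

Dividing clearing by EGFP fluorescence is the natural calculation, but it counts mouse SOD1, which migrates too close to this fusion to be measured separately.

Let F be fusion fluorescence, a its activity per unit fluorescence, and H the host activity within the measured region. In the linear range, background-subtracted clearing is C = aF + H. The host enzyme does not fluoresce, so:

C/F = a + H/F.

The relative error is H/(aF), which grows as expression or activity falls. If H equals aF, the estimate doubles, and if a is zero, an inactive mutant still appears active. Normalizing to wild type cannot cancel this additive term.

She must therefore remove H by repeating the experiment with SOD1-tdTomato, which separates adequately, reserving EGFP for imaging and denaturing immunoblots. Relative activity then becomes (C/F for H46R)/(C/F for wild type), using matching species on one gel.

The actual bias is unmeasured, and the separation evidence is qualitative. She should verify that untransfected and inactive G85R lanes lack clearing at the fusion positions, changing the gel percentage or run time if necessary.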